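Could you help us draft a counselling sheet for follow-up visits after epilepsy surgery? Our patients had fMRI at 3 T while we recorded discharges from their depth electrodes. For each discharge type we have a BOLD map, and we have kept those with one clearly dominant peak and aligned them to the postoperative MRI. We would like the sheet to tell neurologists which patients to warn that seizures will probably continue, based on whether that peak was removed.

Base the warning on whether any significant cluster was removed. Implanted contacts suppress nearby signal, so the true focus can rank second, and patients who lose only a weaker cluster often do well.

Overlay every cluster on the cavity. If none was resected, warn of likely failure. If only a weaker cluster or the main cluster's edge was resected, print "indeterminate", because including these patients could make roughly a third of your warnings wrong. If the peak was removed, promise nothing.

Evidence is limited and varies between centres, so test the sheet against your past patients first.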